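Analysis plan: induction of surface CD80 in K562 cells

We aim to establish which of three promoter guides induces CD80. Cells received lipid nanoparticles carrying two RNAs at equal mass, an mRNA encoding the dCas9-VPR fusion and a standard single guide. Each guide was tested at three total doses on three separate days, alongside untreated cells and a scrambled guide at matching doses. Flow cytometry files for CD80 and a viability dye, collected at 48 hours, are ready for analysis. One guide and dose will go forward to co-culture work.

A hasty result would credit every CD80-positive cell to the guide, including cells that were already positive or responded to delivery itself. The controls already collected account for both.

An equal-mass mixture raises a further concern when dCas9-SAM is delivered as RNA. That system supplies MS2-p65-HSF1 separately, and an excess can activate a promoter without a targeting guide. Its mRNA therefore needs its own titration against a scrambled guide, starting near 0.8 : 0.00625 : 1 by mass for dCas9-VP64, MS2-p65-HSF1 and guide. Our activation domains are all fused to dCas9. There is no separate activator to be in surplus, so that ratio does not apply, and we will analyse the existing data in the usual way.

1. We will gate on live single cells and report viability for every condition.
2. We will set the CD80 threshold from each day's untreated cells and apply it unchanged to all samples from that day.
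3. For each guide, dose and day, we will subtract the percentage positive with the dose-matched scrambled guide from the percentage positive with the targeting guide. Median fluorescence will be a secondary measure.
4. We will compare scrambled with untreated cells to describe any effect of delivery.
5. We will treat days as the independent replicates, averaging any repeated wells first, and show each day's difference with the mean and its 95% confidence interval.
6. We will fit a model with guide and dose as factors and day as a block, comparing each guide with scrambled using Dunnett's adjustment.
7. We will select the guide with the largest consistent increase, at the lowest total dose that gives nearly its full effect with acceptable viability.

A reproducible increase over the scrambled control will be accepted as guide-dependent induction. The selected guide will enter the co-culture work in the present equal-mass formulation.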